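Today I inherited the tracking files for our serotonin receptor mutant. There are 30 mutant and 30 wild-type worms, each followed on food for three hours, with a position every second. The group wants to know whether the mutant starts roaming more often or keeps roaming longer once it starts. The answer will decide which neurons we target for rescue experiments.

I must first stop single frames from creating bouts, by giving my hidden Markov model Student's t emissions. With Gaussians, even on logged data, outliers force switches, so a jerkier mutant could falsely appear to start roaming more often.

My likelihood will be pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), where p is reversal probability, S is 0.6 times the covariance, and q is squared Mahalanobis distance from the state mean under S. I'll share the covariance and pin switching at Δt/τ, initially with τ = 86,400 s. Once forward-backward and weighted moment updates converge, one unconstrained pass will give my entry and exit rates.

Turning angle would mostly give me reversals and noise, so I'll set r = 1 where neighboring velocities have v₁·v₂ < 0. I want speed and acceleration because they move together during dwelling. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt on reversal. Both get asinh(value/noise), so I need an immobilized recording.

Before we choose neurons, switching should largely disappear in shuffled data, and the genotype difference should survive varying τ. I'll use common state definitions, then individual fits, in case mutants merely roam at another speed.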